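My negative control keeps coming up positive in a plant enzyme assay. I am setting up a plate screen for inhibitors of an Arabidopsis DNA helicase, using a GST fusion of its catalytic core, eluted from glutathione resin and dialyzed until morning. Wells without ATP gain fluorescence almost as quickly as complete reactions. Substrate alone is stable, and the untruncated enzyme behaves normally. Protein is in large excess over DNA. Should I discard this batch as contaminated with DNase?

Keep the batch for now. Your control wells may contain nucleotide delivered by the enzyme itself. This seems possible for shortened helicases, although the evidence is sparse. With so much protein relative to DNA, even one nucleotide per subunit is a substantial supply, and your untruncated enzyme may simply release its nucleotide more readily. A new batch made the same way could repeat the problem.

Start with A260/A280 on both proteins, using dialysis buffer as the blank. Roughly 0.6 is normal, and roughly 1 hints at bound nucleotide or nucleic acid. Put most of the fusion back into dialysis, renewing the buffer until the reading stops falling near 0.6. A stubbornly high value warrants checking for nucleic acid.

After confirming intact protein on an SDS gel, plate equal concentrations of treated and untreated fusion, plus and minus ATP. You are looking for treated protein that is quiet without ATP and active with it. That supports carryover and gives you a usable control. Losing both signals suggests inactivation. If the background persists, check for DNase on a denaturing gel and consider passive melting.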